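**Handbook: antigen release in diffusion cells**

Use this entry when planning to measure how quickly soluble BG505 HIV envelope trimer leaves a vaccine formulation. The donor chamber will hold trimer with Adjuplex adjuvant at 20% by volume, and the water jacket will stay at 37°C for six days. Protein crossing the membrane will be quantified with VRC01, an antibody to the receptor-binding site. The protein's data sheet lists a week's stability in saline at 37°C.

1. Incubate sealed mixture and saline controls first. Warm Adjuplex abolishes BG505's detectable apex and receptor-site binding within three days, which would mimic poor release.
2. On days 0, 1, 3 and 7, run native gels and biolayer interferometry with PGT145 (apex), VRC01 and F105 (open forms), because saline stability misses this loss.
3. Cross-link for week-long stability: give 0.5 mg/mL trimer five minutes in 5 mM glutaraldehyde at room temperature, quench with 50 mM glycine (pH 7.5), remove F105 binders and repurify by size exclusion.
4. Repeat the incubation, since cross-linking can reduce binding. Load material that keeps its band and VRC01 signal.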